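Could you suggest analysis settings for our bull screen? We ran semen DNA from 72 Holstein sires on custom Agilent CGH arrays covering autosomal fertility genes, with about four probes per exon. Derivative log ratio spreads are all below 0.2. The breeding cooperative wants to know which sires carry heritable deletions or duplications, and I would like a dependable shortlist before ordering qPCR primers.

Build the shortlist by calling loosely and then checking probe heights. A real single-exon change on your design may barely reach an ADM-2 score of 6. Because the score grows with the square root of probe count, a broad, faint artifact can exceed 8. Moving up to 8 could therefore cost about half your real variants for little improvement in precision.

1. Use threshold 6, enable centralization and GC correction, and disable Fuzzy Zero.
2. Accept intervals of two or more probes whose absolute mean log2 ratio exceeds 0.3.
3. Retain those in which at least a third of the probes reach −0.8 or +0.5, close to a full one-copy loss or gain. Three-probe calls need two such probes.
4. Have two people examine each bull's plots, uncalled exons included, and rate candidates against neighbouring probes and noise.
5. Take the plausible ones to qPCR.

The cutoffs are provisional for cattle. See how they treat small confirmed variants and refuted calls, and loosen them if true ratios are compressed. They are unsuitable for finding mosaic changes.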